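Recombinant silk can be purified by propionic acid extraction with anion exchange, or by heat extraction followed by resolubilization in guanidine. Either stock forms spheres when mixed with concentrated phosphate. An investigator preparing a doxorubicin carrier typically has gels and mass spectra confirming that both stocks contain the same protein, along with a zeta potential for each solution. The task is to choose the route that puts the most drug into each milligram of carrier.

Make this choice from the assembled spheres, because assembly can reverse the charge ranking. Acid-extracted silk that has never met guanidine may be less negative in solution, yet form spheres about twice as negative that hold over half again as much doxorubicin.

Mix one volume of each stock, at equal concentration, with ten volumes of 2 M potassium phosphate, pH 8. Measure sphere zeta potential in 10 mM NaCl and examine porosity by electron microscopy. Then incubate 1 mg of spheres overnight in 1 ml of 25 µg/ml aqueous drug and calculate:

Loading = (initial concentration − supernatant concentration) × volume / sphere mass.

Test net-neutral rhodamine B alongside. An advantage limited to doxorubicin suggests electrostatic binding.

If the acid stock loads more, keep it untreated. Precipitating it with 20% ammonium sulfate, redissolving in 6 M guanidine thiocyanate and dialyzing against 10 mM Tris, pH 7.5, gives smaller, smooth spheres whose charge and loading need remeasuring. The loading evidence is preliminary, so confirm the direction for each silk.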